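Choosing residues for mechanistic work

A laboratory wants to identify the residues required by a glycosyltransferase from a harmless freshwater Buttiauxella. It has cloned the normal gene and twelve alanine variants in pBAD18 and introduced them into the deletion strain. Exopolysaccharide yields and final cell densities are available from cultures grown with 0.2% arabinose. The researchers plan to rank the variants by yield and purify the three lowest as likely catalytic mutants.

The ranking is meaningful only under conditions where the normal gene rescues. Basal expression from pBAD18 can be sufficient, whereas full induction can reduce polysaccharide to the deletion level. An active variant could therefore rank last, and a poorly expressed one could outperform the normal enzyme.

Establish the expression level before choosing residues. Grow the parent and deletion strain, each with empty vector or the normal gene, in glucose-free medium. Test no arabinose, 0.2%, and preferably several doses between. Sample at comparable growth phases and express yields per unit density.

Rescue at each dose is 100 × (C − M)/(W − M), with C the complemented deletion, M the vector-only deletion and W the vector-only parent. Choose the lowest dose giving nearly full rescue and normal growth, which may well be zero. Then reassay the variants there.

Discard negative calls from any dose at which the construct impairs the parent's production or growth. Suppression by excess enzyme is thinly documented and its mechanism is unknown, so this parental comparison is how to learn whether it applies.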